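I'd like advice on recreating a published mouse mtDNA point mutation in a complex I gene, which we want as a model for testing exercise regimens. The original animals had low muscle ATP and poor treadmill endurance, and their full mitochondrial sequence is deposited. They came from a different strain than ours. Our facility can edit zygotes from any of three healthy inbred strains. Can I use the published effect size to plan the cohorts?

Most people would edit the handiest strain and verify only the target gene. However, a phenotype can depend on an otherwise harmless variant elsewhere in mtDNA. In flies, CoI T300I is heat-lethal with CoIII leucine 109 but rescued by proline. How often this happens in mice is unknown, so check before borrowing that effect size. Sequence each colony's mitochondrial coding region against the deposited genome, and take eggs from the original maternal lineage or its closest match. Sires cannot correct a mismatch. Pilot ATP and endurance against unedited donor-lineage controls before sizing cohorts.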